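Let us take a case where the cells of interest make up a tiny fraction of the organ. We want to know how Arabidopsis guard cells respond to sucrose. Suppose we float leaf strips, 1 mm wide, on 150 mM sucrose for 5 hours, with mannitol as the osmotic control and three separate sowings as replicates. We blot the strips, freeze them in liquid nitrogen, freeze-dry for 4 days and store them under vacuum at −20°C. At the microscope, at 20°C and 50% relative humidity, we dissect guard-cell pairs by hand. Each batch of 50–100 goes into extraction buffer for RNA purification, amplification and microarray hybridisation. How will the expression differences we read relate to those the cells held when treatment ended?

The step I pause over is the dissection, because the tissue sits in room air while each batch is collected. Could its RNA decay there? Ribonucleases survive freeze-drying, but they need water and molecular mobility to work. At 50% humidity I would expect the tissue to take up roughly a tenth of its weight in water, much like an air-dry seed, in which RNA lasts far longer than a dissection session. To distort the comparison, decay would have to be substantial within hours and also differ between treatments or transcripts, which seems unlikely. Nor can the dried cells mount a transcriptional response to being cut. Condensation would be a real source of water, so I would let the container reach room temperature before releasing the vacuum.

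Next I wonder about neighbouring cells, since guard cells are so scarce. Adhering mesophyll could contribute its own sucrose response, but I am selecting pairs individually from dry tissue, so stray fragments should supply only a small share of the RNA. That would matter mainly for transcripts far more abundant in mesophyll. Amplification also favours some transcripts, but a given transcript gets much the same bias in both treatments, so this largely cancels in the ratio.

I therefore expect the measured sucrose-versus-mannitol differences to reflect those the guard cells held when treatment ended, in direction and approximately in size. Freezing fixes that state and dryness preserves it. Weak transcripts will be noisier, and the array may compress large fold changes, but the dissection should not create or erase the response.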